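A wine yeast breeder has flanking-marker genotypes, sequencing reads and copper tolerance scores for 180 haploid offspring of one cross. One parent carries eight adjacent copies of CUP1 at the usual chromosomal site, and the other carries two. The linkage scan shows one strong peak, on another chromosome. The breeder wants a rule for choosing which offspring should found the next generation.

Suppose each copy adds b to tolerance. Marker classes then differ by b times their difference in mean copies. Arrays can shrink while flanking markers stay unchanged, so that contrast can fade although b is large. Selecting on peaks alone could therefore discard useful offspring.

Count copies in every scored offspring as mean deduplicated repeat depth divided by single-copy flank depth. Within each genotype at the strong peak, fit tolerance = a + b × copies, with a confidence interval for b. Where copies matter, select on measured count and peak genotype together.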